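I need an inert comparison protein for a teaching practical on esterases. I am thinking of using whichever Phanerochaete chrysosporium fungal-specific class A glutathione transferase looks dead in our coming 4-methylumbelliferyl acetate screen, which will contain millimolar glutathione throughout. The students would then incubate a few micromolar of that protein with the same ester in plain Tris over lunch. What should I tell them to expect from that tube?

I can't promise them a flat line. This class of Phanerochaete enzymes cleaves the ester slowly in plain buffer, and 5 mM glutathione, while speeding some isoforms up, takes others below detection. By choosing one that looks dead in our screen, I could be selecting exactly the kind that will work in the students' tubes.

Would it be enough to see? At a few to about twenty turnovers an hour, 2 µM protein would release several to about 40 µM product, given ample ester. That is plenty to spoil an inert control.

So the screen has to change before I choose. I'll test each candidate at 2 µM with 200 µM ester at pH 8.0, once without glutathione and once with 5 mM, reading each minute for an hour. Because glutathione releases the fluorophore by itself, I need a separate enzyme-free blank for each condition.

I'll label a candidate inactive only if its initial rate fails to exceed the blank both times. If none qualifies, the students will get a buffer-only tube as their comparison.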